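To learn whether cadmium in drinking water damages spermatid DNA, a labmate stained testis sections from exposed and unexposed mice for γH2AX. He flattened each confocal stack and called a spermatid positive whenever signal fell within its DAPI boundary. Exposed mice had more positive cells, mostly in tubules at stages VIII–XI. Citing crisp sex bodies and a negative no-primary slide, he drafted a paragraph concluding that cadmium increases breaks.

His conclusion is premature. Some positives could reflect antibody binding to acrosomes, which both controls would miss. Such binding is not established, and only some labs report the round spermatid signal, so he should look for himself. He needs a peanut agglutinin co-stain, viewed plane by plane in normal testis. At stages with overlap, he should score DAPI minus the acrosome plus its blur margin, keeping nuclei whole elsewhere. Steps 9–12 are naturally γH2AX-positive, so those need step-matched intensities. Any remaining increase requires a second antibody and TUNEL.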